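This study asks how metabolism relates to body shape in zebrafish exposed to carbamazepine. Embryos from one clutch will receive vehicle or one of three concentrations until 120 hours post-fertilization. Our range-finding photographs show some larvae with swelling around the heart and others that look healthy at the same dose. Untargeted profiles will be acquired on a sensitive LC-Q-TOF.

Each replicate will be one larva, scored before freezing, freeze-dried and bead-milled in 500 µL of 80% isopropanol. We will analyze 8–12 per condition, including swollen and healthy-looking animals, and label their phenotypes on a principal component plot. Only the quality-control reference will be pooled. Combining experimental larvae would average away the differences we seek, and ten may yield no more quality-filtered features than one. Because findings vary between laboratories, we will first compare tubes of one, two and ten, and pool only if singles clearly lose coverage or needed metabolites.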